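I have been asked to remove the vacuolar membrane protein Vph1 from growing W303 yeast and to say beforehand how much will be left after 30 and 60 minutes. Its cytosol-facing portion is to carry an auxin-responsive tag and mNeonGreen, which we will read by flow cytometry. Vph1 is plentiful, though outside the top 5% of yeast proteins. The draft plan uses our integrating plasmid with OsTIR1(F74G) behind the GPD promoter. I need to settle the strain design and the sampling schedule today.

The promoter is the thing I should change. GPD (TDH3) looks like a safe choice for a plentiful protein, but the moderate ADH1 promoter already supplies enough receptor. Going higher brings no gain, and it can both remove more Vph1 before treatment and leave more afterwards. Surplus receptor may occupy target and ubiquitin ligase separately, so that fewer molecules bridge the two. That explanation is unproven, and the penalty varies by target, so I would need both strains side by side to know its size here.

My plan is as follows.

1. I will integrate ADH1-driven OsTIR1(F74G).
2. I will tag Vph1 with mIAA7 and confirm that the degron faces the cytosol. It should shift untreated levels by only about 10%, against about 35% for mAID.
3. I will include untagged cells for the background, B, and tagged cells without receptor for the reference, N.
4. I will add 0.5 µM adamantyl-auxin to growing cultures and read the signal, F(t), at 0, 15, 30, 60, 90 and 120 minutes.
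5. I will calculate basal loss as 1 − (F(0) − B)/(N − B) and the fraction remaining as (F(t) − B)/(F(0) − B).

With ADH1, my prediction is about 10% left at 30 minutes and under 5% at 60. Sitting in an organelle membrane is no reason to expect slow removal. These expectations rest on only a few abundant, C-terminally tagged proteins, so the time course is still needed.

If the signal levels off above 10%, I will compare ADH1 with the weak RNR1 promoter before adding receptor or localisation signals, and keep whichever leaves least Vph1 with tolerable basal loss. If basal loss is unacceptable, I can express the receptor through GEM-GAL with 800 nM estradiol. A brief pre-induction avoids an hour's lag, whereas overnight induction would cause more basal loss than ADH1.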